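Super-resolution imaging is used to decide whether a protein resides in caveolae, tiny pockets in the cell surface. Protein on an adjoining clathrin-coated pit can overlap a caveola and be wrongly assigned to it, so clathrin needs a label of its own.

Simulated calcium ions pose a logically similar problem. Those touching membrane lipids and those surrounded by water can occupy the same depth, so binding must be counted by contact. In both cases, position cannot establish membership.

**Worked case**

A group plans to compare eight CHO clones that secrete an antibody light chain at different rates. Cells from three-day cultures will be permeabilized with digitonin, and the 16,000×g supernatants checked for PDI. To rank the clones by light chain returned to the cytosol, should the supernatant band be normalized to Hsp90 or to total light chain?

Either ratio assumes that sharing a fraction with cytosol means being cytosolic. Transport vesicles are the unlabelled neighbour here, and their cargo, like the water-covered ion, is present but separated. A vigorous secretor might therefore appear to reject the most protein.

Vesicles remain in PDI-free supernatants from 293T cells, so regard the CHO bands as upper bounds on free protein extracted until checked. Spin again at 100,000×g for 30 minutes, follow the vesicle marker ERGIC-53 into the pellet, and test whether trypsin digests the supernatant's light chain without added detergent. Then, correcting for cell equivalents, divide the final supernatant signal by the sum of that supernatant and both pellets.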